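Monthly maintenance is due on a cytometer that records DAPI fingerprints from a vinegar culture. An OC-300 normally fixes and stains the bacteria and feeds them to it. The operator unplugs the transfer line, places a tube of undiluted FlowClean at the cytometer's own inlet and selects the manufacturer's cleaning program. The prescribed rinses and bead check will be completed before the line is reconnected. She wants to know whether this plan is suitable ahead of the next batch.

Run the maintenance program with undiluted FlowClean as planned. The reason follows from how a fingerprint is formed.

Each cell's fluorescence and scatter depend on its own properties and on what happens to it during fixation and staining. For cleaner to interfere with those steps, it must enter the preparation vessels, remain after rinsing and mix with the next sample. This probably happens when a sampler's shared syringe and chambers are washed with neat or 10% FlowClean and rinsed just twice. Its protease and detergent then have the whole incubation in which to act. For that use, one part cleaner in 99 parts ultrapure water is the appropriate starting point.

Here the transfer line is unplugged and the cleaner enters at the cytometer's own inlet. None reaches the sampler's syringe or chambers, so the first condition fails and there is no residue in them from this cleaning. Dilution would only weaken a maintenance step designed for the supplied strength.

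She should finish the program, rinse as directed, confirm that the bead check passes and reconnect the sampler.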